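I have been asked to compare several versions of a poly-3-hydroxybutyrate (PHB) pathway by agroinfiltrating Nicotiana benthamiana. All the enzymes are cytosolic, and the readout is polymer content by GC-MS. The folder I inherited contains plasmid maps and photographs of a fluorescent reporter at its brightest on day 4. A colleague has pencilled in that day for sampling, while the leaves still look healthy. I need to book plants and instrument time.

Those photographs track protein, whereas I will be measuring a polymer that builds up slowly. Cytosolic PHB can be undetectable at days 3–5, so sampling then to spare the leaves could make every version look dead. I will mark the infiltrated patches, treat them again on day 5 with the same mixtures from fresh cultures, and collect on day 13, noting any damage. Pathway-free controls get both rounds too. This timing works but is not a proven optimum, so I will keep both the repeat and the wait unless a pilot justifies less.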